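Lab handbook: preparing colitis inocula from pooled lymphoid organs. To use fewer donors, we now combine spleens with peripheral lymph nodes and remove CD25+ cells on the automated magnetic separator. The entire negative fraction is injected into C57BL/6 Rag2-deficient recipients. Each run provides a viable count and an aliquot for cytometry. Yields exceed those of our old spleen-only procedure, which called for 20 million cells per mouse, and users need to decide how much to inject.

Regulatory T cells (Tregs) are rebuilt after transfer, so starting proportions alone do not predict disease. About 6 million conventional CD4 cells can establish protection when accompanied by B cells (10 million suffice) and residual CD25−Foxp3+ cells (about 1% of CD4 cells suffices). With spleen alone, going from 20 to 40 million cells can therefore abolish colitis.

1. Stain the negative fraction for CD4, CD25, Foxp3 and CD19. The separator leaves both B cells and CD25−Foxp3+ cells in your product.
2. Calculate each subset's dose as total viable cells × its fraction. Lymph nodes are rich in T cells, so the old total can mislead. At 30% CD4+CD25− cells, 20 million already delivers 6 million.
3. Set the inoculum to about 3 million CD4+CD25− cells. This step matters most, because it keeps the pool too small to restore regulation. At 30%, inject 3 million ÷ 0.30 = 10 million total cells.
4. If you need more T cells, remove B cells or purify CD4 cells, since converted Tregs need B cells to accumulate. Purified CD4 cells still cause colitis at 6–10 million. Sorting out Foxp3+ cells with a reporter also removes protection, but mice may die before four weeks.
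5. Pilot the new preparation beside the established one. The evidence is limited, intermediate doses are unmapped, and microbiota or depletion efficiency may move the threshold.
6. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28, because groups can diverge early. By day 28, roughly 3–4% suggests disease and 8–9% suggests protection, although these are not validated cutoffs.
7. Take colons for histology around day 28, since protected mice may never reach a humane endpoint. Weight gain and plentiful total Tregs can also conceal severe colitis when converted Tregs are scarce. Congenic markers let you track conversion separately.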